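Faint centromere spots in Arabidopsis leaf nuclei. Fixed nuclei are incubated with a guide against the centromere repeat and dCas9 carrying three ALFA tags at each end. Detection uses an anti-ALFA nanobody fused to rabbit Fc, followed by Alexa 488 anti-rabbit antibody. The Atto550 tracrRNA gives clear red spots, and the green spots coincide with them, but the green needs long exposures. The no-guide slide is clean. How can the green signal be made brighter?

Rebuild the protein with six ALFA tags at each end, which should roughly double the signal. Clear red spots show that the complex binds, so the gain lies in recruiting more antibody to it. Short arrays seem safer for dCas9, but with this two-layer detection, brightness rises almost in proportion to the total from three tags to twelve.

Use the order six tags, dCas9, six tags, histidine tag, with five-residue glycine-serine linkers between copies. Adding short linkers alone will not measurably help. Do not go to twelve tags per end, which labels more weakly and raises background.

Stain with the old and new proteins at equal concentrations. For 25 to 50 nuclei each, calculate (green foci − green background) / (red foci − red background), taking background inside the nucleus but away from the spots. Inspect raw brightness and background too, because the ratio can conceal poor binding.

The evidence is limited to an abundant plant repeat, and totals between twelve and twenty-four tags are untested, so confirm the gain on your own slides.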